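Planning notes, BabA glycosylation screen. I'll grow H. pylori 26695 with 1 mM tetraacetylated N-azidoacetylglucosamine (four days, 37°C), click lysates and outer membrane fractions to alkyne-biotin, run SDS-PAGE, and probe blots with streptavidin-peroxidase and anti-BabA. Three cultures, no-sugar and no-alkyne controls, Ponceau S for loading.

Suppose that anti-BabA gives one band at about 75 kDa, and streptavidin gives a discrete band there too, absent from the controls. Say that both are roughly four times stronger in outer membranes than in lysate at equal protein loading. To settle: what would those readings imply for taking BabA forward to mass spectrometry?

The obvious reading is that an outer membrane protein of BabA's size carries the azido sugar, making BabA a good glycoprotein candidate. The blank no-sugar control excludes nonspecific attachment of the probe, and the blank no-alkyne control excludes endogenous biotin or direct streptavidin binding. Matching fourfold enrichment is what I'd expect if both signals came from the same molecule.

Could the label be in lipopolysaccharide instead? It contains N-acetylglucosamine, would be unlabelled in both controls and would also concentrate in outer membranes, so those observations don't distinguish it. Its behaviour on the gel does. H. pylori LPS runs as fast-moving core material plus an O-antigen ladder or smear, mostly well below 75 kDa. To mislead me, it would have to collect into one discrete band exactly at BabA's position after denaturation in SDS. That is very unlikely. Any labelled LPS should appear as a broad signal lower in the lane, which wouldn't alter my reading of this band.

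The obvious reading holds, and these results would justify taking BabA forward. Co-migration makes it a candidate, and mass spectrometry is the step that can assign the sugar to BabA itself. I'll use the outer membrane fraction as the richer source, excise the 75 kDa region from a parallel Coomassie-stained gel, and submit it for digestion and LC-MS/MS to confirm BabA and search for its glycopeptides.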